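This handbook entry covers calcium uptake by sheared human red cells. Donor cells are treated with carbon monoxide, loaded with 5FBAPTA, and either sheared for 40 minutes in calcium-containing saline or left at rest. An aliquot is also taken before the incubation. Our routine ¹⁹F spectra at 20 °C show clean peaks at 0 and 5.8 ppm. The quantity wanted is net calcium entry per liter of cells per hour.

Measure three peaks, because those two can miss about a third of the chelated calcium. The remainder appears to be a protein–chelator–calcium complex that is invisible at 20 °C.

1. Wash each sample in calcium-free saline. Leaked chelator interferes near 5.5 ppm, and outside calcium would bind after lysis.
2. Freeze and thaw the cells, since lysates show the third peak more clearly.
3. **Record relaxed spectra at 37 °C.** Warming brings out the broad signal near 7.3 ppm. Do not let baseline correction erase it.
4. **Count that signal as calcium-bound.** With areas F at 0 ppm, B at 5.8 ppm and P near 7.3 ppm, use f = (B + P)/(F + B + P).
5. Spike with a known amount of 5FBAPTA potassium salt to find C, the total chelator per liter of cells.
6. Subtract the initial f × C from the final value, divide by two-thirds of an hour, and compare with resting cells to isolate the effect of shear.

The assignment is indirect and the share is approximate, so measure P every time and confirm that it grows when an ionophore admits calcium.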